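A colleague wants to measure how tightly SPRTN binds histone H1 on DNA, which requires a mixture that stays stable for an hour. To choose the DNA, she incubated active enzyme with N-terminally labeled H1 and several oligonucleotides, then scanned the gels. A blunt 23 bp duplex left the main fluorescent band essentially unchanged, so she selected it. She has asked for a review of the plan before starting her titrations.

The affinity will be interpretable only if H1 stays whole, and this gel cannot establish that. With short blunt duplexes, SPRTN mainly trims about 2 kDa off the C-terminus. Trimmed H1 retains its N-terminal dye and can migrate with the starting protein. She could therefore be titrating a changing mixture of substrate and product.

She should first repeat the DNA selection with H1 carrying one dye on a cysteine at its extreme C-terminus, cleaned of free dye. Time points taken in her binding buffer should go on a Tris-Tricine gel, stopped with the front retained and scanned before staining. A tiny peptide building up beyond the no-DNA and no-enzyme controls means that the DNA activates cleavage.

To compare candidates, she can normalize full-length fluorescence to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. The initial rate is k(1 − P). If appreciable H1 is lost within her hour, she should titrate catalytically inactive SPRTN, after confirming that this preparation releases no peptide.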